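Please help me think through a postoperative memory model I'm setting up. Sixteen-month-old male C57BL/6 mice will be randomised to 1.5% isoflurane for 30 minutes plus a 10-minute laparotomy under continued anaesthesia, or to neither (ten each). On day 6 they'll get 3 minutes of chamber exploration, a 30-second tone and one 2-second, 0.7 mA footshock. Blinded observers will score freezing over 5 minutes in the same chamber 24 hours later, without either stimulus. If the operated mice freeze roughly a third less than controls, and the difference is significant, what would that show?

I start with what freezing relies on: a mouse has to explore the chamber, feel the shock and later express its memory by keeping still. The assay was established largely in healthy young rodents, so I want to know whether older, operated mice still meet those conditions.

My first thought is that lingering illness could change movement regardless of memory. But lethargy or a sore abdomen would tend to add immobility, raising freezing scores and hiding a deficit. To produce a third less freezing, surgery would have to leave the mice substantially hyperactive a week later. That seems unlikely after a short laparotomy, and the isoflurane will be long gone. Reduced exploration could weaken learning of the chamber, but mice are usually moving normally by day 6, and three minutes is ample time to sample it.

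Next I wonder whether they receive the same lesson. Operated mice would have to be markedly less sensitive to the shock, yet 0.7 mA for two seconds is well above threshold, and routine perioperative analgesia should have worn off. C57BL/6 mice often have hearing loss by 16 months, but that applies to both randomised groups, and the test uses no tone. Pre-tone activity and the shock reaction, both available from the training session, would be an easy way to document that the groups started alike.

I would therefore read the result as showing that anaesthesia plus laparotomy impairs contextual fear memory in these mice about a week later, consistent with postoperative hippocampal dysfunction. Because training follows surgery, the deficit could lie in learning, consolidation or retrieval. It would belong to the combined procedure, so attributing it to surgery or isoflurane would take an anaesthesia-only group, and claiming hippocampal specificity would be helped by a cued test with hearing confirmed. For establishing the model, the comparison works as planned.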